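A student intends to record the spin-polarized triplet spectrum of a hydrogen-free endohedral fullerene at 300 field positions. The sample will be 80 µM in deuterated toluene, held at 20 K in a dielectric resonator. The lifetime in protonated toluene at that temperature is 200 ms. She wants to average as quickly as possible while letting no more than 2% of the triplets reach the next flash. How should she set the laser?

Working close to a limit requires an accurate time constant, and hers is being transferred between environments. A fast decay usually tolerates such a transfer, because it swamps weak interactions with neighbouring molecules. A slow decay may owe a substantial part of its rate to them.

At 200 ms, the rate is 5 s⁻¹, and her limit appears to allow nearly 1.3 Hz. If the new solvent removes a quarter of that decay rate, survival at this setting exceeds 5%. Thermalized leftovers would then contribute more to the spectrum than she had allowed.

She should expect that deuterating the toluene alone may add about a third to the lifetime, hydrogen-free though the fullerene is. Solvent vibrations are probably responsible, and the size is only a planning figure. Taking 280 ms and r = 0.02 in f ≤ 1/[τ ln(1/r)] gives a provisional 0.9 Hz. She should then measure the decay in her own tube at 0.5 Hz, covering at least 1.4 s and separating the early polarization loss from the slow absorptive tail. The tail's time constant, entered in the same formula, sets the laser rate.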